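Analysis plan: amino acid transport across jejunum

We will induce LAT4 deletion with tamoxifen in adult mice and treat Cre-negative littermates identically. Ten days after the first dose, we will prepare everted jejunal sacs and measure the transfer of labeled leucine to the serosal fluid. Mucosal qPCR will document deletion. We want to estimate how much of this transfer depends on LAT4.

Sampling will stay at day ten. Extended waiting is needed for LAT4 in kidney cortex, where protein persists long after the transcript falls. These measurements use isolated small intestine, in which the protein is almost gone ten days after tamoxifen begins.

We will normalize leucine transfer to tissue weight and incubation time, then average sacs within each mouse. With the mouse as the experimental unit, we will compare genotypes by Welch's t test and report the difference, with its 95% confidence interval, as the effect of intestinal LAT4 loss.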